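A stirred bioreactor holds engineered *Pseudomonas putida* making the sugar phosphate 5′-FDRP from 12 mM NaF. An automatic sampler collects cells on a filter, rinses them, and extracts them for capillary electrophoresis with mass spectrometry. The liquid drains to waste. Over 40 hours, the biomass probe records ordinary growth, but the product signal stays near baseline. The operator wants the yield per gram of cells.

The sampler discards liquid that has surrounded fluoride-exposed cells for 40 hours.

**1. Why could that liquid hold a charged product?**

Charge slows diffusion only across an intact bilayer. Fluoride can damage membranes, and a biomass probe cannot distinguish leaky cells from their growing neighbors. Released 5′-FDRP builds up, so the filtrate is probably the main pool. Even a very sensitive detector will miss product that goes down the drain.

**2. How should the yield be measured?**

Collect filtrate and rinse along with the cells. Calibrate the filtrate assay below one micromolar, and estimate recoveries with known spikes, including one added to the cells before extraction. For each fraction, calculate concentration times volume divided by recovery. Add the three amounts and divide by the dry cell mass in the same volume of broth.

**3. Would a product-rich filtrate prove leakage?**

No, because an exporter could also contribute. Stronger propidium iodide staining with NaF than with equimolar NaCl, at equal cell density, would indicate fluoride-associated damage, but would leave the exit route unsettled.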